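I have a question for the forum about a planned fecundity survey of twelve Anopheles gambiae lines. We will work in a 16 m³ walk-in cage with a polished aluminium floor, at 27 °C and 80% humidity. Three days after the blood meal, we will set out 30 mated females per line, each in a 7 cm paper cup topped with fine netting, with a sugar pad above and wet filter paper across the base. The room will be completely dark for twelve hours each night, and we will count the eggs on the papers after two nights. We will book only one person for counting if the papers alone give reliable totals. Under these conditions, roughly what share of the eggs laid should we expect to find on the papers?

Where could an egg go other than onto the paper? Anopheles gambiae females can drop eggs while perched or hovering, as well as while standing on a wet surface, so I would not assume that they always place them accurately.

Could the polished floor draw eggs away by resembling water? That might matter for females flying loose with some light to reflect. Here each is confined to her own cup, and the nights, when most laying occurs, are completely dark. She cannot reach the floor, and the size of the room is irrelevant.

Would darkness make her miss the target? The wet paper spans the base, so an egg released from the wall, the netting or the air falls onto it. Escape through the netting would require the egg to travel upward.

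Might the sugar pad or walls compete? An occasional egg could stick to a damp wall or slip under the paper's edge. But the pad is overhead, and the paper is the only broad, wet surface she can settle on, so I see no route to a substantial loss.

What if the paper dries or the eggs hatch? High humidity slows drying, which would mainly discourage laying rather than send eggs elsewhere. Hatching takes about two days at 27 °C, so the oldest eggs would only be approaching it on the second morning, and any opened shells would remain countable. Some females may not lay at all, but that does not change the share of laid eggs recovered.

So what do I expect? Nearly all the eggs should be on the papers, roughly 95% or more. That figure is a judgment from the cup's geometry rather than a measured rate, but I am confident that the papers alone will give reliable totals. I would run the survey as planned and book one counter.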